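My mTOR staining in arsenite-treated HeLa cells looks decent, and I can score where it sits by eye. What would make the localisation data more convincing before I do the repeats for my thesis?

Replace scoring by eye with a per-cell measurement against compartment markers. Co-stain with LAMP1 or LAMP2 for lysosomes and G3BP1 for stress granules, make masks from those channels in Fiji or CellProfiler, and divide mTOR intensity inside each mask by that in the surrounding cytoplasm. Exclude granules overlapping lysosomes, since perinuclear crowding can mimic recruitment.

Check which pool your antibody sees. Cell Signaling 7C10 is enough for claims about lysosomes but can miss granule mTOR. To cover both, add one that stains granules, such as Santa Cruz sc-1549-R. Both are rabbit, so use parallel coverslips and quantify each separately.

Next, show that each antibody's signal falls with mTOR siRNA, including in arsenite-treated cells, because granules can bind antibodies nonspecifically. Confirm knockdown by western at 48 to 72 hours. Include secondary-only and single-stain controls, especially G3BP1 alone, as bright granules readily bleed through.

For a lysosomal positive control, remove amino acids for 50 minutes and restore them for 10 to 15. mTOR should disperse and then return to lysosomes, showing that your analysis detects a real shift.

Take confocal images at fixed, unsaturated settings, choosing fields by DAPI. Aim for 50 cells per condition in each of at least three independent experiments, analyse them blind, and run statistics on the experiment means.

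Try the whole analysis on one pilot before starting the repeats, and keep confluence and time since feeding constant, since both affect mTOR signalling.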